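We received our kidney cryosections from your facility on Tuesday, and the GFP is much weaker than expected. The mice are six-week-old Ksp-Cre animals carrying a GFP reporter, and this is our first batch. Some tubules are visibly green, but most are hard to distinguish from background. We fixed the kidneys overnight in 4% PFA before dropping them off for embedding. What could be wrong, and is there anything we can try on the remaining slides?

Most likely, overnight fixation has dimmed the GFP and raised the kidney's already high autofluorescence. Antibody staining usually recovers the signal, so I'd try this on two slides:

1. Wash off the OCT in PBS and block for an hour in 5% donkey serum with 0.1% Triton.
2. Incubate one with chicken anti-GFP at about 1:500 overnight at 4°C, leaving the other as a no-primary control. Stain a Cre-negative kidney too, if available.
3. Wash and apply an Alexa Fluor 647 secondary at 1:500 for an hour, since background is much lower in far red.
4. Wash and mount in aqueous antifade.

Part of this may also be the normal pattern. Ksp-Cre is strongest in collecting ducts and distal segments, and patchier in the proximal tubules that fill most of the cortex. Check the medulla first, or co-stain for AQP2. Bright collecting ducts beside dim proximal tubules would be reassuring.

If collecting ducts remain mostly negative after staining, suspect poor recombination or reporter expression, and recheck the genotypes and reporter line.

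Keep the remaining slides dark at minus 80°C, and avoid methanol or acetone, which can quench GFP. For the next batch, perfuse if possible, halve the kidneys and fix for two to four hours at 4°C, then bring them to us in 30% sucrose.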